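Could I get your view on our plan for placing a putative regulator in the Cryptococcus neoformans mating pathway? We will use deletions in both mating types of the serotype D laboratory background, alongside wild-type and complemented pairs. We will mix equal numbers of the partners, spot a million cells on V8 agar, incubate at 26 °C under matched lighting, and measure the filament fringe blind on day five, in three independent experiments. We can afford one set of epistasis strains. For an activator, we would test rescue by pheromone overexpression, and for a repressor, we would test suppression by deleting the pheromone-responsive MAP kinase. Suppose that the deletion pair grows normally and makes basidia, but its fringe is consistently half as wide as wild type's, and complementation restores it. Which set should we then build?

I would trust the phenotype itself. Complementation ties it to your gene, normal growth argues against general sickness, and matched lighting, equal inocula and blind repeats leave little room for a plate artefact. The basidia show that the mutants can get through much of sexual development.

Your choice of strains, however, depends on whether pheromone signalling has gone down or up, and a day-five fringe is several steps removed from that. Cells must sense a partner, grow toward it, fuse and then extend dikaryotic filaments. Losing an activator could certainly slow this sequence. But could losing a repressor do the same? Finding a partner requires reading a pheromone gradient, and negative regulators keep that response from saturating. Overresponsive cells can orient badly and fuse less often, especially when both partners carry the defect, as yours do. The pairs that did fuse could still make basidia, and complementation would restore the fringe, so everything you describe fits either explanation.

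Suppose you built the overexpression strains and the gene were a repressor. Extra pheromone would fail to rescue, and might make mating worse. You could easily read that as evidence for an activator acting downstream of pheromone, and you would have spent your only set of strains getting the sign wrong.

The two explanations do differ earlier in mating. Pheromone genes are themselves induced by the pathway, so their transcripts should be reduced without an activator and elevated without a repressor. You can measure that in the wild-type, deletion and complemented pairs you already have, sampling a few times during the first day on V8.

I lean toward an activator, but too weakly to spend your budget on it, so I would build neither set until you have that measurement. Reduced induction would commit you to pheromone overexpression, and elevated or premature expression to the kinase deletion. If expression is unchanged, keep the money, because the gene may act on fusion or filament growth outside the pathway those strains would test.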